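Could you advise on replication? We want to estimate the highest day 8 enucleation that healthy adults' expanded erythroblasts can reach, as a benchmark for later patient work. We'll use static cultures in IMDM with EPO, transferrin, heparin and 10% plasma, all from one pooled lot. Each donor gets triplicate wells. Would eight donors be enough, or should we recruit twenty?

Plasma variation is the first thing people would raise, but your single pooled lot takes care of that. What concerns me is seeking a maximum by repeating one set of conditions. Replication shrinks random error, but leaves intact any shortfall common to every repeat.

In your design, every well contains IMDM. Twenty donors could give you a tight interval around a value roughly half of what is achievable, and a patient culture that merely matched it might be described as enucleating as well as cells can.

The basal medium can hold back enucleation, and your plasma won't compensate. IMDM typically gives 20–30% on day 8, whereas human plasma-like medium (HPLM) gives more than 50%, along with more cells. We don't know which components matter, and only one laboratory's evidence is available.

Before recruiting further, put cells from three donors into both bases. Keep density equal, supplement each with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, and feed on days 3 and 6. Then estimate donor variation in the better base, adding donors as needed, and size the cohort from that. State the medium and day with the benchmark.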